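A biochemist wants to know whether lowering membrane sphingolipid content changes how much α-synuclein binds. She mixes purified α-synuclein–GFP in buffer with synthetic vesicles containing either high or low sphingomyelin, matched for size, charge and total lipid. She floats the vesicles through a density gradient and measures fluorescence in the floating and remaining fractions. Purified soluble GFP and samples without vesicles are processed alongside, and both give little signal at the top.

A hasty verdict that soluble GFP is an inadequate control would discard a sound measurement. To see why, trace where the signal comes from.

In an overexpressing cell, a protein's location reflects both its binding and the cell's handling of membrane cargo. Disrupted sphingolipid synthesis can upset that handling, making even inert membrane-anchored GFP punctate and sometimes toxic while soluble GFP is unaffected. Claims of specificity there require an inert control sent to the same membrane.

Here, purified protein meets synthetic vesicles in buffer. There is no trafficking to disturb, so floating fluorescence consists of bound protein plus carryover.

After subtracting buffer fluorescence, define f = top signal / total signal. The sample without vesicles estimates carryover, f₀. Because carryover is small, the bound fraction is approximately b = f − f₀. Soluble GFP checks that the tag does not float with the vesicles by itself.

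The desired effect is therefore b(low sphingomyelin) − b(high sphingomyelin). She should estimate it across independent vesicle preparations and report it as the change in binding under these conditions. Her existing controls suffice.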